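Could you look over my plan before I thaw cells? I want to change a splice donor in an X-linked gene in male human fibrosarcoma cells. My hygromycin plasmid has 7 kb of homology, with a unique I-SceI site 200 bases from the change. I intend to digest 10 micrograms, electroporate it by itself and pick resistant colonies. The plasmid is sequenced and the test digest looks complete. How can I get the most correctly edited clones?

Skip the digest and let the cells do the cutting. Pre-cutting can reduce colonies roughly threefold here and may leave you without targeted clones.

First move the site about 1 kb from your change, within the homology, because edits near the cut are usually lost. Then electroporate 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL.

Support for this is limited to one line and locus, so include pre-cut and uncut controls, equalize DNA with empty vector, and compare resistant colonies per viable cell.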